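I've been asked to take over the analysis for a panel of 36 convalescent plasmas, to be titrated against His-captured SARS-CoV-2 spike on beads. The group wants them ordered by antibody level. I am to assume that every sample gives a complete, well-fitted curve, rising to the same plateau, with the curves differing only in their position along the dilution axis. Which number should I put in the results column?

My first thought is that EC50 can rank plasma badly on spike beads, probably because it drops the information in widely differing plateau heights. That would send me to single-dilution signal or area under the curve.

Here, though, all the curves reach one plateau, so I have no height information to lose. The only difference is a sideways shift, which is just what a well-fitted midpoint measures. I'll fit the usual logistic curves and report EC50 as a reciprocal dilution, with the largest value ranked first.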